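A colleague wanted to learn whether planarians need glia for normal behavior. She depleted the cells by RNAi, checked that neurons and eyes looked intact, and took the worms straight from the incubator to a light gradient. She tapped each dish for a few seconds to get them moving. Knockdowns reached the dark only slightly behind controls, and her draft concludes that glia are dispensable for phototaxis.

That conclusion is premature. Glia-depleted worms can cope when rested yet lag or fail after prolonged stimulation, which a few taps do not test. She should record a baseline, shake both groups for 20 minutes at 50 to 100 rpm beneath an LED lamp, and retest at once, retaining worms that never arrive. The water must not warm, and controls must still perform normally. A greater drop in darkward position among knockdowns than controls would reveal the deficit. Evidence for this approach is limited, and effects on other tissues remain possible.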